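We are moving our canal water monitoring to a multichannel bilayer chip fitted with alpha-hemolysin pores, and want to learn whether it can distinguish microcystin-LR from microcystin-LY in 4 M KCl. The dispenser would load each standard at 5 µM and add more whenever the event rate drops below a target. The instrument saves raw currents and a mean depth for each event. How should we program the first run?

Turn off automatic dosing and begin with much less analyte. In wild-type aerolysin at 4 M KCl, MC-LR at 2 µM and MC-LY at 50 nM give two-level blockades that often fail to clear, and dilution restores usable events. Whether alpha-hemolysin behaves likewise isn't established. If it does, blocked pores would lower the event rate and prompt your dispenser to add still more, while mean depths would conceal the steps.

Take the aerolysin loadings, 50 nM MC-LR and at most 25 nM MC-LY, as starting points to test. Record each standard, dilute it, and record again with identical salt and voltage. From each channel's raw current, calculate the fraction of events that are stepped or never return to baseline.

Sparse events alone don't demonstrate overload. If they are clean and clear promptly, try collecting for longer. With aerolysin, 160 mV works when MC-LY lingers at 100 mV, but that setting also needs checking on your chip.

Keep the starting concentration if events have one level and clear in both recordings. If dilution reduces the stepped or uncleared fraction, program the lower one.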